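Where does a signal go when the model has no place for it? Plastic particles often absorb pollutants in a quick burst followed by a slow climb. A single exponential forced through zero cannot represent the burst, so it inflates its rate constant, while still appearing to fit.

Air pollution models divide airborne carbon among a list of sources. Leave out gas combustion, and the share blamed on garbage burning can grow substantially, probably because it inherits chemical markers that belong to gas. In each case, something excluded beforehand reappears as an error in something estimated.

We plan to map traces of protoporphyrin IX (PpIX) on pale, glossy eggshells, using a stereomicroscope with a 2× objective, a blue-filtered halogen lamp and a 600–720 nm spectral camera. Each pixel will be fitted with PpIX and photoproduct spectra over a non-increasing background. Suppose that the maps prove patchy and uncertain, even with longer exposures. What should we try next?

This model also excludes something, namely any background that climbs with wavelength. That restriction corresponds to the forced zero or the shortened source list, and the fluorophore amplitudes are what remain adjustable. Under filtered-lamp surgical microscopes, reflected lamp leakage can exceed autofluorescence and produce just such a climb. For this stereomicroscope it is a suspicion, though one that longer exposures wouldn't cure.

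The parallels don't supply the direction. PpIX peaks in the shorter half of the window, where a flat baseline would sit too high, so traces are probably underestimated and pigmented shell could be called bare.

Record a glossy, nonfluorescent white surface and look for a rising spectrum. Then refit the shells with a straight background that may slope either way, keeping fluorophore amplitudes nonnegative. If the restriction was responsible, the residual tilt should vanish and uncertainties should narrow. Accept PpIX only where its amplitude exceeds that pixel's 99.99% confidence half-width.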